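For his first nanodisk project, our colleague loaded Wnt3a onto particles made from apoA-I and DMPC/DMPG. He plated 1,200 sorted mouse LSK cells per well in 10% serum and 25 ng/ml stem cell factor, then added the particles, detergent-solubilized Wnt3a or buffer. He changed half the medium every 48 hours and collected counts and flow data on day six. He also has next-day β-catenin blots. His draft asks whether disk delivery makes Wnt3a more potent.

Repeat the culture with a matched empty-disk group before making any claim about potency. Under these conditions, disks without cargo should be expected to yield more total cells and more LSK cells than buffer. Any advantage over detergent-solubilized Wnt3a could therefore come partly from the particles themselves.

The blots cannot resolve this, because empty disks can promote growth while leaving β-catenin apparently unchanged. It would also be unsafe to argue that HDL only inhibits progenitors. That view rests largely on mutant or fat-fed mice and LDL-stimulated cultures, in which HDL may simply remove a cholesterol-driven stimulus.

The repeat should proceed as follows.

1. Run all four groups from the same sort, and repeat with independent sorts. Empty-disk wells run alone later would lack a shared baseline.
2. Prepare empty disks with the same DMPC/DMPG ratio, and supply equal lipid and apoA-I at each feed. Base this on the entire loaded preparation, which may include particles without Wnt3a.
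3. Match residual detergent in the controls, and carry a range of empty-disk doses through day six.
4. Multiply each viable count by the LSK fraction of viable cells. Present total and LSK counts together, since a steady percentage can mask expansion.
5. For each sort and each count, divide empty disks by buffer to obtain the carrier effect. Divide loaded disks by empty disks to obtain the added Wnt3a effect. Analyze the sorts with paired comparisons.
6. Include empty disks in the blots, but interpret signaling and growth separately.

If loaded disks exceed empty ones, Wnt3a adds something beyond its carrier. If the two are similar, he has not shown a cargo contribution, however far both exceed buffer.

Support for the carrier effect comes from one laboratory and its mechanism is unknown, so he needs his own estimate of its share. Any claim that the additional LSK cells are functional stem cells must await transplantation.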